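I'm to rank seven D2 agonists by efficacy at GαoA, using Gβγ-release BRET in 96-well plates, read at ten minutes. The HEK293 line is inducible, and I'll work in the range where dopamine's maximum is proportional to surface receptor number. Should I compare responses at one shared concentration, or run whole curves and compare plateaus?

Plateaus downstream of amplification make me pause, because output can top out long before input does. Immunologists see something similar when densely tagged antigen leaves tag-specific B cells little room to become more dominant. With spare D2 receptors, GαoA can bring very weak agonists to full height, calling for less amplified assays and dopamine-normalised transduction coefficients. That varies between labs, so I should check my conditions.

Here, halving the receptors halves dopamine's maximum. None are spare, so plateaus will reflect efficacy, whereas a single concentration would mix in affinity. I'll run whole curves to about 10 µM, fit the maxima freely, and rank them against dopamine.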